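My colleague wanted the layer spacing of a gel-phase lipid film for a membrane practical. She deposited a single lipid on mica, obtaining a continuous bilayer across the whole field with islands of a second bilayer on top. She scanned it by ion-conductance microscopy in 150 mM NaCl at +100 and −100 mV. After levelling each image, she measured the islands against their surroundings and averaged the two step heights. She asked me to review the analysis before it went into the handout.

Her analysis is sound, and she can use the average.

Step heights from this instrument become misleading when the upper and lower surfaces differ in charge, as when a lipid patch sits beside exposed mica. The pipette then stands off by different amounts on the two sides of the step. Since that distance peaks near zero charge and drops for either sign, averaging opposite biases would leave an error.

Here, however, the first bilayer covers the whole field. The pipette sees the same lipid on the islands and around them, and never uses mica as its reference. Whatever standoff it adopts at a given bias is added to both levels and drops out of the step. Her two scans are simply repeat measurements of one spacing, so there is no reason to simulate standoffs or apply a charge correction.

I recommended that she proceed as usual, taking the separation of the two height-histogram peaks in each image and reporting the mean with its spread across islands. The handout should describe this as the step from one bilayer to the next.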